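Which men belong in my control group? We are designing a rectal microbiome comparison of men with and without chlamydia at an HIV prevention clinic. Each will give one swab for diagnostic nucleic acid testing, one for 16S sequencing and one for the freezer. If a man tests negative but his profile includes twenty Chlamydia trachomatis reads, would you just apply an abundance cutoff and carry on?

Test his frozen swab by triplicate qPCR, ideally for a non-16S chlamydial target, alongside extraction blanks. In young, high-risk women, such reads can signal DNA missed by Aptima Combo 2. That rests on a few cases and is untested for rectal swabs, so regard his reads as a lead, which a cutoff would discard.

Pure sequencing cross-talk should give a negative swab, leaving him an annotated control, while positive blanks mean contamination. Move him to the chlamydia group if the swab is reproducibly positive and the blanks are clean.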